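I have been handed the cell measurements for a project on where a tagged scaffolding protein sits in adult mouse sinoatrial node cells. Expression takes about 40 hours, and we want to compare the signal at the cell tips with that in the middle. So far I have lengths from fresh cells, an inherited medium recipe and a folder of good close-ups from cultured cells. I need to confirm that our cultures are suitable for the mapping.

A rounded cell has no tips, so I need shape to last across the dish. The close-ups cannot tell me whether it does, because somebody chose them.

The contraction blocker is my biggest decision. Our recipe calls for 10 mM butanedione monoxime (BDM). That keeps cells still, but I should expect them to be shorter and rounder by 40 hours, just as without a blocker. The occasional fresh-looking survivor could account for that entire folder.

I will use 20 µM (S)-nitro-blebbistatin, since it holds both length and spindle fraction. Plain blebbistatin near 6.5 µM would hold length, but I would sacrifice some spindles and gain autofluorescence.

The cells will go onto laminin with drug and 10% serum for four hours at 37°C. Then I will change to serum-free medium carrying drug and our vector.

Other groups have had mixed outcomes, and the support for this choice is narrow, so I want my own check:

1. I will share each isolation among all three blockers and a dish with none, photographing random wide fields at 0 and 40 hours.
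2. I will score 100 × elongated cells / all cells, with every rounded cell counted, and track cells per field in case they detach.
3. I will trace midline lengths of elongated cells and label them as excluding round ones. These go beside the percentages, since normal lengths could conceal a dwindling population.
4. I will use roughly three isolations to estimate the drop and its spread, then size the experiment to detect a decline in BDM. Both plot axes will begin at zero.

After washout, I will compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 with fresh cells. If we get transgenic cAMP reporter mice, I will add isoproterenol dose responses. Should expression take longer than 40 hours, I will need to validate again.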